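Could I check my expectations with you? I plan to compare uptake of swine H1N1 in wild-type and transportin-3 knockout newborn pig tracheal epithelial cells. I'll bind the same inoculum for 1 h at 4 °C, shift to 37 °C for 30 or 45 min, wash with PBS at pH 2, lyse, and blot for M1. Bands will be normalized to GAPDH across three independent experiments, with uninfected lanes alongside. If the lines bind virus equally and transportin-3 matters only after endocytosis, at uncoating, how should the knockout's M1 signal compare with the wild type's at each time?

The blot measures total cell-associated M1, whether it lies in an endosomal virion, an intact core or the cytosol after uncoating. Uncoating redistributes M1 without itself removing it, and new M1 synthesis is negligible at 30–45 min. The question is therefore whether anything besides uptake contributes unequally in the two lines.

One candidate is virus that survives the acid wash on the cell surface. With equal binding and identical washing, this should add a similar background to both lines. It would not create a difference, although it would shrink a real one: if residue equaled a quarter of the wild type's internalized signal, a true halving would read as 60%. Hiding a substantial defect would require residue to dominate the band, which is unlikely with an established stripping method. Uninfected lanes cannot measure this background, but a sample bound at 4 °C and acid-washed without warming can.

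The other candidate is M1's fate after entry, which need not cancel because the lines would differ in uncoating. Released M1 and trapped cores could be degraded or extracted differently. Lysis directly in SDS buffer removes the extraction difference. A twofold gap from turnover would require one line to lose at least half its M1 within the short interval after reaching late endosomes, which itself takes roughly 15–30 min. A small divergence by 45 min is possible, but a large one is unlikely.

The knockout's M1/GAPDH signal should therefore be about equal to the wild type's at both 30 and 45 min, with both perhaps rising somewhat between those times and no band in uninfected lanes. That result would support normal internalization. Locating the defect at uncoating would take a separate readout, such as punctate versus dispersed M1 by immunofluorescence.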